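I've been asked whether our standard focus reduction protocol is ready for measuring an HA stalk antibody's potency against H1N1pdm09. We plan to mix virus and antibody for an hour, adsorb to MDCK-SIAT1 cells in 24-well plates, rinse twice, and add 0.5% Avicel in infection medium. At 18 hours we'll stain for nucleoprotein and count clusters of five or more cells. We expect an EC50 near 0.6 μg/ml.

Laying this out on a timeline, I see that the inhibitor leaves long before the thing I'm counting has formed. When a readout needs several rounds of growth, an inhibitor can lower it by acting in any of them. Remove it after the first, and its later contribution goes unmeasured.

Here the rinse removes free antibody, and any virus that got in has the night to reach five cells. Stalk antibodies block fusion, but they probably also bind new HA on infected cells and hinder spread. So I could end up calling a potent antibody mediocre. The loss can be about tenfold, although that figure rests on one antibody in one cell line.

The protocol isn't ready, because potency in this assay can depend mainly on antibody in the overlay. I'll make up the Avicel with antibody at the full final concentration for each well, in eight threefold steps from 30 to 0.014 μg/ml. The preincubation may prove unnecessary, but I'll check first by running continuous, overlay-only and washout conditions in triplicate, taking the washout series up to 60 μg/ml. If the overlay-only EC50 matches the continuous one within replicate variation, I'll drop the preincubation and keep the antibody in the overlay.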